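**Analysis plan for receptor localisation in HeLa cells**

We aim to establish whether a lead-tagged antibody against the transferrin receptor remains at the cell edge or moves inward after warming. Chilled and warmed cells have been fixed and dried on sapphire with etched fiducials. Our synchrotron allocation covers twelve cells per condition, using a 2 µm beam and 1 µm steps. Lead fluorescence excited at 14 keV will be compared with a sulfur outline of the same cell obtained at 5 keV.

**Acquisition order.** All 24 lead maps will be completed before the energy is lowered to 5 keV. This is the main protection against a false finding of internalisation. Cells can shrink during low-energy mapping although already fixed and dry, so starting with sulfur could place surface antibody inside a boundary that no longer exists. Fiducial registration would leave that error intact, because it compensates only for drift.

**Local verification.** The size and cause of the effect are unknown, and findings elsewhere are mixed. The operator will check it by mapping a spare cell twice at our 5 keV settings and comparing the outlines.

**Procedure.**

1. Each study cell will be photographed unexposed. Focusing and dwell selection will take place on cells outside the study set.
2. Lead will be mapped at 14 keV, which excites its L lines without needlessly high energy. Complete spectra will be archived.
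3. If native elements in those spectra delineate a cell adequately, its scanning will end there.
4. The remaining cells will then be mapped at 5 keV, with dwell limited to what a distinct outline requires.
5. Cells will be rephotographed. We will record changes in length and width, along with any distortion in the slow scan direction.
6. Fitted maps will be registered on the fiducials, and each outline will be tested against zinc from the 14 keV scan. If the edges are more than about 2 µm apart, zinc or the initial photograph will define the boundary, and later outline scans will use less dose.
7. Because Pb Mα (2.35 keV) overlaps S Kα (2.31 keV), we will calculate corrected sulfur = apparent sulfur − k × Pb Lα. Here k is the apparent sulfur signal at 5 keV divided by Pb Lα at 14 keV for a sulfur-free lead standard, with all signals normalised for flux and dwell. Wherever the maps fail to align, phosphorus will replace sulfur.

**Outcome.** We will compare the fraction of lead within 4 µm of the accepted boundary between conditions. Chilled cells provide the surface-bound reference, since label on top of a cell also projects over its centre.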